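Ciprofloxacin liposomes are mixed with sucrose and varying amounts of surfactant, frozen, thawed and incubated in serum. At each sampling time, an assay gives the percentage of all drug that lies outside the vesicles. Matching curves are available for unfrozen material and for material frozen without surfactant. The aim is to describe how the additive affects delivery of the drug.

Any derivation assumes dispersed vesicles, so first exclude samples that form deposits or grow cloudy within thirty minutes of thawing. Sucrose does not secure this assumption. Polysorbate 80 agglomerates the lipid, although polysorbate 20 and Brij 30 preserve the dispersion.

Let B percent of the drug be outside when incubation begins, mostly through freeze-thaw leakage. Then 100 − B percent remains inside. If G(t) percent of that remainder escapes by time t, the assay reads

R(t) = B + (1 − B/100) × G(t).

A high reading can therefore reflect either prior leakage or rapid release. Rearranging isolates the latter:

G(t) = 100 × (R(t) − B)/(100 − B).

Dissolved drug drives G. Because freezing crystallizes the enclosed drug, expect G at thirty minutes to be around half its unfrozen value.

If surfactant changes only B, then G equals F, the percentage release from the surfactant-free frozen control. Test this by plotting B + (1 − B/100) × F(t) over the measurements. Approximate agreement is expected, though Brij 30 may run somewhat faster. Support comes from one formulation, so repeat the check for yours.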